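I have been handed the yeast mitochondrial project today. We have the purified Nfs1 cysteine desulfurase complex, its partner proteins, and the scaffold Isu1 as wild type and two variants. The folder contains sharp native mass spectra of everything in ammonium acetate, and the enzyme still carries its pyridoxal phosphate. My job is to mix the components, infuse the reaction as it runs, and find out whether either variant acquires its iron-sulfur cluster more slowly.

Whatever I spray from is also what the enzyme has to work in, and those spectra say nothing about activity. Acetate inhibits assembly by bacterial IscS and IscU, for which the better choice is 200 mM ammonium formate at pH 8.0. Even that is slower than Tris/NaCl. If sulfur supply becomes limiting here, my variants could all look alike. I cannot assume yeast behaves like bacteria, so activity must decide the buffer.

First, I will deplete all three scaffolds of zinc equally, since it blocks iron binding. Below 2 ppm oxygen, I will exchange portions of the proteins into deoxygenated 200 mM ammonium formate, 200 mM ammonium acetate, and 50 mM Tris with 150 mM NaCl, all at pH 8.0.

Next, I will borrow the bacterial recipe as a starting point: 10 µM scaffold, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, started with 0.2 µM desulfurase. The partner proteins will stay constant throughout.

Before spraying, I will follow each reaction anaerobically at 456 nm, dividing absorbance by scaffold concentration and path length. Each initial slope divided by the Tris slope estimates the activity retained. I want the volatile buffer that retains most while preserving the variants' ranking. Extra enzyme would be a poor rescue, because it risks obscuring the spectra with +32 Da sulfur adducts.

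Then I will infuse fresh reactions immediately after starting them, note the dead time and acquire for 25–30 minutes. I will compare the cluster-bound fraction of total Isu1 signal with the optical curve. A [2Fe-2S] peak should appear at roughly +174–176 Da and shift about 2 Da with iron-57 or 4 Da with sulfur-34 cysteine.

Finally, I will report the rates as comparisons within that buffer, without calling them physiological.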